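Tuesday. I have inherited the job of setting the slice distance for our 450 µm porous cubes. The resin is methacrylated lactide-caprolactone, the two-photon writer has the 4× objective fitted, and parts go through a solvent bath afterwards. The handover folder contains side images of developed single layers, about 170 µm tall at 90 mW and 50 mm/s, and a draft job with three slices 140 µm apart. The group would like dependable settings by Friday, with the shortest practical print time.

I can see where the draft came from: 2 × 140 + 170 = 450. However, nothing in the folder shows that two layers stay joined in the bath. If only the middle of each elongated voxel is well crosslinked, that 30 µm overlap is soft edge against soft edge. I could get squat cubes, twisted cubes or an empty slide. The real limit might be about five times smaller, somewhere near 30 µm. That is only a rough guide from limited evidence, and the soft-edge explanation is unproven, so I need developed stacks of my own.

First I will extend the single-layer tests to faster scans and other powers, counting only what remains after the bath. That tells me which exposures are eligible.

Next comes the test that matters most. I will write 100 × 100 × 450 µm blocks with slice distances from 10 to 100 µm in tens, which reaches below a tenth of the draft value. I will repeat the series at three powers and three speeds, keeping the hatch and coverslip treatment intended for the cubes.

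After the normal bath, I will collect two-photon fluorescence side views and mark each block as intact, deformed or absent. Then I will plot measured height divided by 450 µm against slice distance. I want the largest distance at which repeats are all intact and close to one.

I must resist turning up the laser when a block comes out short. That can make it taller while leaving it unsound, and a slower scan is no cure either. Closer slices come first. An intact block that is too tall points to overcuring, so the smallest distance is not automatically best.

With the distance fixed, I will shorten the job by raising the speed while blocks still pass. Finally, I will image one real cube before and after development, and release the settings if they agree.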